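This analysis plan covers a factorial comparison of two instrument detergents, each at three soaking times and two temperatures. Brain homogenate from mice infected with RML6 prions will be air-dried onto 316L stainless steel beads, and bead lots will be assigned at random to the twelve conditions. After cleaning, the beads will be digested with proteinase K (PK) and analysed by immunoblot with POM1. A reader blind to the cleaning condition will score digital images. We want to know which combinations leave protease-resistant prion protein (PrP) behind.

RML6 PrP that has been dried onto these beads and digested in place survives as weaker bands at the positions of undigested PrP, while normal PrP on uninfected beads disappears. A reader looking for the familiar core, roughly 6–8 kDa smaller, would therefore reject contaminated samples as failed digestions. Scoring will rest on persistence relative to uninfected beads, with no requirement for a shift. This rule separates infected from uninfected beads, although no formal comparison with scoring by shift has been made.

1. All work will be done under our usual prion containment. Every condition will have a partner lot coated with uninfected homogenate and dried, washed and exposed to detergent identically.

2. Beads will receive 20 µL of phosphate-buffered saline containing 25 µg/mL PK directly, for 30 minutes at 37°C and 1,100 rpm.

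3. Before the comparison begins, we will blot uncleaned infected beads, uncleaned uninfected beads and both free homogenates, each with and without PK. Uninfected beads must give a strong signal that PK removes, and free infected homogenate must shift. If infected beads are blank, we will check coating and recovery before testing any detergent.

4. Each later run will include undried infected homogenate digested in suspension. If it fails to shift, or if uninfected beads keep their bands, we will treat the digestion as incomplete, adjust it and repeat.

5. The reader will see each infected lane beside its uninfected partner. Quantification will cover the undigested PrP positions as well as the core region, since a box drawn around the core alone would miss surviving protein.

6. Blank lanes will be reported as having no detectable PrP. They do not establish loss of infectivity, and the blot's detection limit is unknown.

In runs where both controls behave, any condition that leaves PrP on infected beads will be classified as leaving residual contamination, whatever the band position.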